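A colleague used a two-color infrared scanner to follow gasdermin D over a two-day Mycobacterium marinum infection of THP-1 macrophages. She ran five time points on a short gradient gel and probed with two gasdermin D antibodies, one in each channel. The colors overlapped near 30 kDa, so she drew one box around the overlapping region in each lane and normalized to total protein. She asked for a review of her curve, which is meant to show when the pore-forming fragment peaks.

The overlap supports calling this signal gasdermin D, but it leaves the fragment unidentified. These cells can produce two fragments at 30–32 kDa during mycobacterial infection, and both could light up in both channels although only one matches the pore-forming species. Each box would then read too high by a factor of 1 + other band/matching band. If that ratio drifts during infection, even the timing of the peak could be wrong.

She should repeat the series on a 12% Bis-Tris gel run far enough to split close bands, including uninfected cells for each time. The essential addition is a lane of differentiated THP-1 cells stimulated with LPS (100 ng/mL, four hours) and then nigericin (20 µM, 30 minutes). After scanning at fine resolution, she should box only the band level with that lane's fragment and plot any other separately as unassigned.

The doublet is not widely documented, and the rerun will show whether she has it. Until then, her axis should read "an approximately 30 kDa gasdermin D fragment."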